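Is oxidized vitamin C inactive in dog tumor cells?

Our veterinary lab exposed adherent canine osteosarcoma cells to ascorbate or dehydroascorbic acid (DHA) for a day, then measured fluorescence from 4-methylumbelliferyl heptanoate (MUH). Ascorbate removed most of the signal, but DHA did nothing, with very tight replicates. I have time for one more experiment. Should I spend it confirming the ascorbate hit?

Spend it mainly on DHA. MUH measures the esterase activity of the whole well, and tight replicates do not show that this activity tracks cell number. In glioblastoma cells, DHA can leave MUH nearly unchanged while cell protein ends up as much as half below control, even though both readouts detect ascorbate toxicity. The evidence is narrow, so you need to measure whether your canine cells behave that way.

Repeat the doses on plates for 24 and 48 hours, including spare wells for counting. Straight after reading MUH, wash the assayed wells twice in cold PBS and fix with 10% trichloroacetic acid at 4 °C for half an hour. Give them four water rinses and dry. Apply 0.4% sulforhodamine B in 1% acetic acid for 15 minutes, rinse with 1% acetic acid, and dry again. Dissolve this protein stain in 10 mM Tris base and measure A520 minus A620.

Plot both assays as 100 × (treated − blank) / (untreated − blank). If protein and counts drop while MUH stays flat, trust protein and counts. For now, say that MUH detected no change but may miss an effect.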